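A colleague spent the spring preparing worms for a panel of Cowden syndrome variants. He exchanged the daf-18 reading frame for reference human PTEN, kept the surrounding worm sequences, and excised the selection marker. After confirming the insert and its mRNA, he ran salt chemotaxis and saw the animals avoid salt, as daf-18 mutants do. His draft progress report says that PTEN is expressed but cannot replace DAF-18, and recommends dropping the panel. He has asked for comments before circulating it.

The recommendation goes beyond the evidence. Sequencing establishes that the DNA is right, and RT-PCR establishes that RNA is made. Neither shows that enough protein reaches the right cells. PTEN flanked by the daf-18 promoter and 3′ UTR can give exactly this phenotype, even though the protein is able to substitute at single copy.

The main revision is a new allele. It should read, in order, native promoter, GFP::T2A, in-frame PTEN with a stop codon, unc-54 3′ UTR, and a loxP-flanked cassette encoding neomycin resistance and pharyngeal GFP. This time the cassette should stay. He should reproduce the entire arrangement, since the contributions of its parts are unresolved and low protein remains a hypothesis. Codon optimization and extra introns are untested as substitutes.

He can insert it by cutting just downstream of the start codon, with homology arms of about 500 bp bordering the worm reading frame. A second template lacking PTEN, used with the same guide, supplies the proper null.

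Next he should assay those two strains and wild type on a single day. Each plate needs an overnight gradient from a 50 mM NaCl plug and 100–200 adults, scored after 40 minutes. The index is (A−B)/(A+B), where A is the number in the salt zone and B is the number in the control zone. Plates are the replicates. Full wild-type performance is unnecessary, provided the improvement over the null comfortably exceeds their variation.

Should rescue still fail, he should overexpress the cDNA in the relevant tissue from an extrachromosomal array. Success there would argue for further changes to expression. Editing conserved residues in daf-18 is the fallback if native UTR regulation proves essential to his question.

With a rescuing reference in hand, he can build the Cowden variants in the identical layout and measure them against it, including G129E as an inactive control that should resemble the null. For now, the report should say only that the first construct did not rescue.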